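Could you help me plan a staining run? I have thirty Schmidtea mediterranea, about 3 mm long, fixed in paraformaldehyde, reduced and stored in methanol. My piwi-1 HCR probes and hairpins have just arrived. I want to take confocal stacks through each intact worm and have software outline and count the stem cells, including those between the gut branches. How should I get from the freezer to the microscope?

Those interior cells must be both reached and bright, so rehydrate, bleach in formamide/peroxide, and then give the worms 30 minutes in DEEP-Clear S1 at 37°C. It markedly improves deep labeling and per-cell brightness. The customary proteinase K digestion mostly helps penetration, and it adds nothing to S1.

Wash in SSCT (5× SSC, 0.1% Triton X-100). At 37°C, prehybridize for 30 minutes and hybridize with 10 nM probes for two hours. Move to room temperature for four 30-minute washes in HCR wash buffer, which roughly triples the signal compared with washing at 37°C.

Rinse in SSCT, equilibrate in amplification buffer, and amplify overnight at room temperature with 60 nM of each hairpin. Wash for over an hour, post-fix in 4% paraformaldehyde and quench in 0.125 M glycine for ten minutes each, and wash again. Mount in ProLong Glass, because it prevents drift. Scale S4 would abolish your fluorescence.

Cooler washes are less stringent, so include irradiated and no-probe controls. Before trusting the software, check its counts by hand in single deep planes.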